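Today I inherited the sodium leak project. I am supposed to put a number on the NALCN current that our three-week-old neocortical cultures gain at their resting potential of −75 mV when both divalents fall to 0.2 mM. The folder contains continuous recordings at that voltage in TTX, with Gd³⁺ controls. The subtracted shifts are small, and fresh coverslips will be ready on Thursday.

These shifts are the sum of everything that low divalents recruit and Gd³⁺ blocks. In neocortical cells, that can include a voltage-dependent outward current working against NALCN. I therefore cannot infer a small leak from this folder, or average my way to the answer.

On Thursday I need 50 ms steps spanning −100 to −50 mV in all four solutions, with TTX in and leak subtraction off. Using the last 5 ms, I'll take low minus normal, then deduct the corresponding Gd³⁺ difference to get D(V). The outward current is poorly established, so I'll look for a reversal well below 0 mV myself.

My cleanest point should be −100 mV. With NALCN reversing at 0 mV, my resting estimate is 0.75 × D(−100). If D(V)/V hasn't flattened there, I'll go lower and call it unresolved.

I'll give both the scaled and net resting currents without writing "at most." Scaling requires ohmic NALCN, and the conductance loss that hyperpolarization can cause in cell lines would leave me well short. I'll watch for inward decay, though steady traces guarantee nothing. Excluding inflation by other Gd³⁺ targets will take a knockdown.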